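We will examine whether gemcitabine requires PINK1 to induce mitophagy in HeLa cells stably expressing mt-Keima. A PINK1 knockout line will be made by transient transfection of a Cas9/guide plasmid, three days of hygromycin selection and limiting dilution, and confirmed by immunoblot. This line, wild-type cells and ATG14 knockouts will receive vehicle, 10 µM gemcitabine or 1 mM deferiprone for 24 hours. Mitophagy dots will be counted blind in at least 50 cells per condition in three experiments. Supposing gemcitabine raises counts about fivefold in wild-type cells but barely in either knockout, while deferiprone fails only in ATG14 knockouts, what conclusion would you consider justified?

The usual PINK1 mitophagy experiment was built on cells with abundant Parkin, treated with depolarising agents. HeLa cells have essentially no Parkin, so I first ask whether this design silently needs it. It doesn't, because mt-Keima reports mitochondrial delivery to acidic lysosomes by any route, and PINK1 can phosphorylate ubiquitin attached by other ligases. A fivefold rise in wild-type cells would show ample signal, and its loss without ATG14 would tie those dots to autophagy. Parkin's absence therefore shapes the interpretation without undermining it.

Next I wonder whether the clone could have lost its response through an off-target cut or a quirk fixed by limiting dilution. Transient Cas9 expression limits exposure, and the intact deferiprone response shows that the reporter, autophagy machinery and lysosomes still work. A stray change would have to disable the gemcitabine response selectively, for instance by removing drug uptake or activation by deoxycytidine kinase. Deferiprone doesn't exclude that, but a near-complete loss through such a coincidence is much less likely than an effect of the gene deliberately removed. Re-expressing PINK1 would close that small gap.

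The immunoblot also relies on the protein being visible, and PINK1 is rapidly degraded in healthy mitochondria. I would compare lysates after CCCP treatment so that a missing band is meaningful, which is a routine detail of the confirmation.

I would conclude that, in these HeLa cells at 10 µM for 24 hours, gemcitabine induces mitophagy that largely requires both PINK1 and ATG14-dependent autophagy. Deferiprone-induced mitophagy requires ATG14 but not PINK1, showing that the PINK1 knockout has a stimulus-specific defect and remains capable of mitophagy. Given the HeLa background, the gemcitabine pathway is very probably Parkin-independent. The results would not identify the ubiquitin ligase involved or show that gemcitabine acts by depolarising mitochondria.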